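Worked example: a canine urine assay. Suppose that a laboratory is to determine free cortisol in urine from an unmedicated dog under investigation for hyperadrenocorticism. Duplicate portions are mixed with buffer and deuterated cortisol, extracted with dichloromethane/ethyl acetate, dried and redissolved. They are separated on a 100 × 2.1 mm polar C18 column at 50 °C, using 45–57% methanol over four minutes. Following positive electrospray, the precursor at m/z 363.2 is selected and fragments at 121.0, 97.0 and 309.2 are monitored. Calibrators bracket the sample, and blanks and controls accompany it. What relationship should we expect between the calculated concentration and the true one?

The calculated concentration should match the true one, because deuterated cortisol corrects for extraction losses and ion suppression, and the calibrators bracket the sample. It could read high if another steroid both co-eluted and gave the same ions. Prednisolone is the familiar candidate, since it elutes near cortisol and its isotope peak two mass units higher falls at m/z 363, but this dog is unmedicated. Endogenous relatives such as cortisone and the dihydrocortisones normally separate on a shallow methanol gradient, and the three fragment ratios provide a further check on identity. We should therefore expect agreement with the true free cortisol concentration, within ordinary analytical error of roughly 10%.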